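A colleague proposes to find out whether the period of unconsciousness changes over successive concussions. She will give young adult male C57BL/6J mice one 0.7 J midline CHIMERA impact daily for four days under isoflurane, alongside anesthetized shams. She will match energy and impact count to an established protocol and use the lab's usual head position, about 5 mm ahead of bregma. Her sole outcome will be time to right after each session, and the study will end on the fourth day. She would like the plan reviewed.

The plan is sound. A forward head position causes trouble when an experiment needs periorbital allodynia, because impacts over bregma lower thresholds six days later while those about 5 mm ahead leave them near sham. In that kind of work, copying the energy and impact count is insufficient, and the operator must aim at bregma and verify contact.

Here the only outcome is how long the mice take to right themselves. The two sites delay righting similarly, by close to a minute, and righting time is a useful measure of loss of consciousness. Matching energy and impact count is enough for her purpose, and neither repositioning nor a pilot comparing sites is needed.

She can run it in the ordinary way.

1. Allocate mice randomly to impact or sham, and mix the running order so that time of day does not track group.
2. Keep isoflurane concentration and duration the same for all animals, since anesthesia itself affects recovery time.
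3. Place each mouse in the usual position, confirm the 0.7 J setting and give one impact per day for four days. Handle shams identically apart from the impact.
4. Lay the mouse on its back in a warmed recovery area. Start timing from the same event for every animal, such as withdrawal of isoflurane, and stop when it turns onto its feet.
5. Score recovery without knowledge of group, using coded video if she is working alone.
6. Compare the groups across the four sessions with an analysis that accounts for repeated measurements on each mouse. A change across days in the gap between injured and sham mice answers her question.

Her report should describe the head position as usual and state its conclusions in terms of loss of consciousness. I recommend that she proceed with the plan as written.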